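In magnesium-free buffer, cultured intestinal glands can quickly leave their dish, probably because their adhesion proteins need the ion. Glands lost during stimulation are missing from the final cell extract, so the percentage of hormone secreted looks too high.

A thin carbon coating can likewise be lifted by a large dose of ionic liquid. Droplets then rest on exposed support, although their shapes are attributed to carbon. In each case, liquid breaks an attachment and changes what is measured.

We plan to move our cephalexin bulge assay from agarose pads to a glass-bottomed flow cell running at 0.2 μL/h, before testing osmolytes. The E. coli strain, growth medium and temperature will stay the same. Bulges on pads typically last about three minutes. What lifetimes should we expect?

The move brings a weak connection into moving liquid, where it may fail unnoticed. Like the glands and the coating, a bulge can leave its support. It then stops growing towards rupture. Expect that lifetimes may be longer, probably partly for this reason, and could be mistaken for osmolyte protection. The size must be measured in your device.

1. Run a flow-only control with matching rate, drug and medium switch, and use it as the baseline.
2. Image at least every two seconds, timing from a radius of 0.2 μm.
3. Score detachment as its own outcome when a gap or independent movement appears.
4. Report the detached fraction, and lifetimes with and without those bulges.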